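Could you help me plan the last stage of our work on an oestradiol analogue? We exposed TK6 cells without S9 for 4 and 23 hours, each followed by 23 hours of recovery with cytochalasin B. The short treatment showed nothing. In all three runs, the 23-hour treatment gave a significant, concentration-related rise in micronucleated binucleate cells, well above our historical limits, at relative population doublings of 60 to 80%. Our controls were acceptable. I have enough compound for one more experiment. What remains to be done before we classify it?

You can classify it now as positive without metabolic activation, and save the remaining compound.

With oestradiol and other weak genotoxicants that slow division, the danger is a false negative. About a day of contact may yield no extra micronuclei despite adequate toxicity and a recovery period, so an apparently clean result needs a 48-hour treatment behind it. Your 23-hour treatment has already produced a clear, reproducible response. The exposure was evidently long enough, and no outcome at 48 hours would cancel that finding.

Write it up in the ordinary way. First, present each run with its concurrent controls and your historical limits. Next, give the pairwise comparisons and the trend test. Put relative population doubling beside every concentration, so that readers can see that the increase occurred before growth fell to the limit of about 50%. Finally, name the exposure time that gave the response, and report the 4-hour result alongside it. One valid, clearly positive schedule is sufficient, so the flat short arm does not weaken the classification.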